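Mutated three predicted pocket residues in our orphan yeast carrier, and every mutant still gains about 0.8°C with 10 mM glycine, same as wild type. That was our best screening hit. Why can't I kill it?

Most likely the shift doesn't come from glycine binding in that pocket. Even at 10 mM, glycine and alanine can raise the Tm of detergent-purified mitochondrial carriers by up to about a degree regardless of what they transport. The mechanism is unclear, but it fits your 0.8°C surviving three mutations.

Next I'd suspect a mismatch between sample and reference, such as pH, salt, detergent dilution or run order. Make fresh glycine in the exact assay buffer, check its pH, and interleave it with mock additions. Glycine could also be mopping up nickel left from purification, an effect that 0.5 mM EDTA should remove. Least likely is real binding that doesn't depend on those residues.

One experiment should separate these. Run wild type in triplicate with 0, 1, 3, 10 and 50 mM glycine, plus matched alanine, sarcosine and beta-alanine. Include 10 mM glycine with EDTA. Most importantly, test 10 and 50 mM glycine on carriers with unrelated substrates, such as the ADP/ATP, phosphate and oxoglutarate carriers, in the same buffer and detergent, each against its own baseline. If the shift vanishes with matched buffer or EDTA, or is similar in those carriers, drop the hit. Similar shifts from all the analogues also argue against it, and dose dependence won't rescue it, since nonspecific effects grow with concentration too. Some carriers do transport glycine, so if yours shifts well above the others, test transport before making more mutants.

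For now, the screen has no convincing candidate. Should glycine fall away, rescreen more broadly, including cofactors and nucleotides, and look for growth defects in the deletion strain. Some real substrates barely shift Tm, so a flat screen doesn't exclude them.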